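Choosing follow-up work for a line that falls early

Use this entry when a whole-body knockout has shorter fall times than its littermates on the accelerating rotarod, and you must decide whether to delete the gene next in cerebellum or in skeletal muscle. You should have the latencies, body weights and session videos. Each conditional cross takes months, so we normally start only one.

The usual first choice is cerebellum, but early falls can also reflect less clinging.

1. Rescore each video for first passive revolution, trial end and rotation count, because either time alone can mislead.
2. Compare genotypes before and after that revolution to locate the deficit. Count trials without rotations entirely as walking.
3. Pursue coordination if walking is shorter. If its confidence interval excludes a meaningful loss and mutants rotate less, investigate holding on.
4. Check weight and grip before choosing muscle, since heaviness or low motivation can mimic weakness.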